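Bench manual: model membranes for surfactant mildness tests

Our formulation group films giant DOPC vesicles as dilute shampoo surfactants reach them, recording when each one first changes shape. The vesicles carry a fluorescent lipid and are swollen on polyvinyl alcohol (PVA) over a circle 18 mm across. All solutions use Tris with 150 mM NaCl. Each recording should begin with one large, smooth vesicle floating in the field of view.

Keep the lipid sparse and release the vesicles with slow pipetting instead of a tap. In this much salt, they tend to develop as tightly packed hemispheres joined to the film. The tap that works in low-salt buffer would detach whole clumps, whose members screen one another from surfactant.

1. Prepare an even swelling surface by spin coating 5% PVA, of molecular weight around 145,000, onto plasma-cleaned glass. Give it 30 minutes at 50°C to dry.
2. Distribute 3.3 µl of 1 mg/ml labeled lipid uniformly over the circle. This low load, about 1.3 µg/cm², keeps growing vesicles apart. To rescale, use volume (µl) = 1.3 × area (cm²) ÷ concentration (mg/ml).
3. Hold the glass under vacuum for a minimum of two hours to clear the solvent. Hydrate with 1 ml of buffer for roughly an hour at room temperature, where DOPC is fluid.
4. Bring the film into focus, then move up a few micrometers. This reveals whether you have crowded domes or distinct spheres.
5. Hold a tip just clear of the surface and gently cycle 200 µl of buffer to lift the vesicles. Avoid both tapping and the sonic bath. Seconds of sonication give smaller vesicles with tubules and debris, which could be mistaken for surfactant damage.
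6. Using a cut tip, move the sample to a chamber precoated for five minutes with 3 mg/ml beta-casein. Bare glass can burst vesicles.
7. Decide only now whether the batch passes, because transfer can also cause damage. You want unblemished singles of around 10 to 100 µm. Correct clumping by lowering the load and preventing knocks, and correct small size or tubules by handling more lightly.

Yields have not been quantified, and the guidance comes from images of DOPC alone. Treat the load as adjustable. With charged or mixed lipids, run tapping and pipetting side by side and tally single, clustered and damaged vesicles.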